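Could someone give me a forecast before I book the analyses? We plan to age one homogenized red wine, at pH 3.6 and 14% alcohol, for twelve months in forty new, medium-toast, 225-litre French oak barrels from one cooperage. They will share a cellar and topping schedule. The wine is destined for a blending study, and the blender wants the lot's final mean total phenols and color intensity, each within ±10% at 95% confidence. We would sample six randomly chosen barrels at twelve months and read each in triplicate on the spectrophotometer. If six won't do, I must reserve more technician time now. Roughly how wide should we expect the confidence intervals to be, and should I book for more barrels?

With six barrels, the 95% interval extends 2.57 standard errors either side of the mean. Dividing by the square root of six, and allowing for having sampled six of only forty, makes the half-width almost exactly one barrel-to-barrel standard deviation. So I need to know whether barrels will differ by more than about 10%.

For total phenols, the wine probably starts near 2,000 mg per litre, identical in every barrel. A year in new oak might add 100 to 250. Wood varies considerably even within one cooperage, but each barrel averages some thirty staves, and even a 30% spread in extraction moves the total by only 2 to 4%. Uneven losses through precipitation should add a little, leaving the shared starting wine dominant.

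Color is more vulnerable, because oxygen and sulfur dioxide act on the pigments themselves. If aging shifts intensity by 20%, and that shift varies by a quarter among barrels, the spread is about 5%. A common cellar and topping schedule should keep temperature and headspace differences small. Evaporation removes only a few percent annually, so its variation hardly matters.

A spoiled barrel could widen the interval, and pH 3.6 gives Brettanomyces some opportunity. However, new wood, 14% alcohol and ordinary sulfite management give me no reason to budget around that. Reading error should be around 1 to 2%, and smaller after averaging triplicates.

Six barrels also estimate the spread imprecisely. Still, with a true spread of 6%, the sample would exceed your limit only a few times in a hundred.

I would book the six barrels and no extra technician time. I expect intervals of roughly ±3 to 5% for total phenols and ±4 to 7% for color intensity. Average each triplicate first, so that the calculation uses six independent values, and clarify all samples identically so that haze does not read as color. These are reasoned forecasts, but I am very confident about phenols and fairly confident that color will also meet the target.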